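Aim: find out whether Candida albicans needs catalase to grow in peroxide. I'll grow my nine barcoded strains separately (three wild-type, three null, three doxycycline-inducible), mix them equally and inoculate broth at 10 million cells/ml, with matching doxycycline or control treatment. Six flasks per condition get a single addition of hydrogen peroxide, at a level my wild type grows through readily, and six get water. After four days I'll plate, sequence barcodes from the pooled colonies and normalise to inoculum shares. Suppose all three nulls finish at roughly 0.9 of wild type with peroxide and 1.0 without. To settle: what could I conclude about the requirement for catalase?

The barcodes tell me each strain's share of the colony-forming cells after four days. They report on growth in peroxide only if peroxide was still there while the cells grew, so I need to think about how long a single addition lasts.

Peroxide crosses membranes, and catalase inside one cell draws down the concentration for the whole flask. At least a third of this inoculum makes catalase, rising to two thirds with induction, which means roughly 3 to 7 million producing cells per ml. At that density I would roughly expect a dose the wild type tolerates to be largely removed within tens of minutes to a few hours. The nulls would then grow in detoxified broth alongside everyone else. This protection is likely to be large enough to dominate the result.

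What would I see if the nulls were quite unable to grow in peroxide? They could pause, survive the brief exposure and resume once their neighbours had cleared it. A ratio of 0.9 corresponds to only about 0.15 of a doubling lost, or 10% extra killing. I would see much the same if catalase contributed very little. Agreement among the three nulls cannot separate these explanations, since all share the protection, and neither can the water controls or the uninduced strains in the same flasks.

So I could conclude only that nulls have a small peroxide-specific disadvantage after one pulse in a dense culture containing catalase producers. I could not conclude that catalase is dispensable, and the pool probably understates its importance considerably. To settle it, grow each strain alone across a peroxide range, including a low inoculum, and follow early survival, lag and growth, with the inducible strains on and off doxycycline to test rescue. Measure residual peroxide over the first hours in pooled, null-only and cell-free broth. I expect the nulls alone to fail at doses the wild type tolerates.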